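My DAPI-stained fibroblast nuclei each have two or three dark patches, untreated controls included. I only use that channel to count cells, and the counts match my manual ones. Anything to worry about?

No, those are almost certainly nucleoli. They are packed with RNA and protein and contain relatively little DNA, so they look dark with DAPI, and two or three per nucleus is normal for fibroblasts.

Since your automated counts match your manual ones, carry on as you are. If you ever measure nuclear area, or find the patches splitting a nucleus into two objects, add a fill-holes step after thresholding and before any watershed.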